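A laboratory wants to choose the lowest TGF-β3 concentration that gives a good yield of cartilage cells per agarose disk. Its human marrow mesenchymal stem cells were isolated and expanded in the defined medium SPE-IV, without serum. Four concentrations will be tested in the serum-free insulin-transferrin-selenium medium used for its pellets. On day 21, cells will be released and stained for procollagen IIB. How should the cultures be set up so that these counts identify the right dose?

To be counted, a cell must survive culture, survive release and express the marker. Ignoring division, this gives:

Yield = cells seeded × culture survival × live recovery × IIB-positive fraction of live cells.

The titration is aimed at the last factor. Yet culture survival can collapse within about ten days when these stem cells sit in agarose with pellet medium alone. Every dose could then give a poor yield. Reporting percentages does not repair this, because they describe only the remaining cells. Nor can survival be inferred from pellets or embedded chondrocytes, which both stay alive in that medium.

It follows that survival must be secured first, by something that still permits differentiation. Retaining some expansion medium does this. Include 5% SPE-IV at every TGF-β3 concentration and every feed for all 21 days.

Next, separate the two middle factors. About half the released cells may be dead, possibly from extraction, so measure culture survival by live/dead staining of intact disks near day 10. Include unsupplemented disks, since 5% is a starting value with limited support. Once survival holds across doses, compare their yields.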